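Under gentamicin, one bacterium's nucleic acid signal can brighten while its neighbour's dims. Both are responding, but averaging their spectra near the inhibitory dose erases much of the evidence and favours a false call of resistance.

A drug releasing carbon monoxide can similarly work without detectably raising tissue levels. Its small contribution is probably lost in the abundant, variable supply already there. Both readouts merge things that behave differently.

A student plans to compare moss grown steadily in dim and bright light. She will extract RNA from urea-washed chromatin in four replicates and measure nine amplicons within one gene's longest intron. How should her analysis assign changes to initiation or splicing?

Her amplicons recognise sequence regardless of which molecule carries it, so they too may merge unlike populations.

| Case | Signal sought | Also counted |
|---|---|---|
| Bacteria | One cell's shift | Opposite shifts |
| Tissue | Delivered gas | Natural gas |
| Intron | Nascent RNA, weighted 5' | Any retained excised introns, weighted 3' |

The bacteria are the closer match. If excised introns (lariats) linger and decay slowly, the gradients can cancel, and faster splicing yields the flat ratio usually assigned to initiation. This is unlikely in typical long mammalian introns, but indirect evidence from one plant gene justifies checking moss.

She should tile total RNA as well, starting her analysis with the control's profile calibrated across amplicons. If it falls from 5' to 3', lariat decay is faster than elongation, and a treated/control total RNA ratio rising along the intron implies slower splicing. If it climbs, that ratio implies faster splicing. She should then fit both ratio profiles jointly, with a lariat term and an estimated retained fraction.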